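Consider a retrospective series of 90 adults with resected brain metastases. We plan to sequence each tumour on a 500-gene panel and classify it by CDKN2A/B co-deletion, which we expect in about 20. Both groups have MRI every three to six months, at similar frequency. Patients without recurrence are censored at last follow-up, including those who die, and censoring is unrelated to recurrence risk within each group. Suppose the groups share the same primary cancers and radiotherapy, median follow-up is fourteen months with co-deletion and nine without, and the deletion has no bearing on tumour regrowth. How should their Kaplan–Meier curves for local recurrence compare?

We should expect the two curves to follow roughly the same course, with any gap between them due to chance.

The five-month difference in follow-up might seem to count against the co-deleted group, since we have longer to see their tumours return. That would matter if we compared crude proportions with recurrence. Kaplan–Meier estimation, however, uses only the patients still under observation at each event time. Shorter follow-up would bias it if those who left were more or less prone to recurrence than those who stayed, and here they are not. Similar MRI schedules also mean that we detect regrowth with about the same delay in both groups.

Follow-up and group size will affect precision. With about 20 co-deleted tumours, that curve will move in large steps, and both tails will be uncertain as patients drop out, so we should show confidence intervals and numbers at risk. Because we censor deaths, both curves describe recurrence as if patients remained alive, and on that measure we expect the groups to agree.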